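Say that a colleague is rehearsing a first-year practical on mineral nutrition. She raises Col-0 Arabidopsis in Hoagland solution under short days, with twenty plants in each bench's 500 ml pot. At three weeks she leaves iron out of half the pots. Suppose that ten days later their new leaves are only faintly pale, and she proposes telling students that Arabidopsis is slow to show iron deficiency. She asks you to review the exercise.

That explanation would blame the species for a weak symptom while overlooking the pots. Each plant has only 25 ml, and iron-starved Arabidopsis yellows less when crowded. With 100–400 ml apiece, ten days is enough for clear symptoms.

Her recipe should keep its full manganese and zinc, because these metals produce some of the colour loss and lowering both would soften the demonstration. She should drop the proposed explanation, put four plants in every pot, controls included, and set out extra pots if the class needs more specimens.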